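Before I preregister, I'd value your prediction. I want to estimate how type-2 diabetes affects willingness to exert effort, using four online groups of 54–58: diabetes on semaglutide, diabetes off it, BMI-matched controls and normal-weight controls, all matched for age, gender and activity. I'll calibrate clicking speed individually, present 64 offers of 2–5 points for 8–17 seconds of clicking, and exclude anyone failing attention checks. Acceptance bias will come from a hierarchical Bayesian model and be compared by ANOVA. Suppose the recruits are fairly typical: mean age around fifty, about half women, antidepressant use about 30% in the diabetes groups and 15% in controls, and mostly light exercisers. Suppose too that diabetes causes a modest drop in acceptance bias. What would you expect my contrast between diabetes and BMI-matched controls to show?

I would expect lower acceptance bias in the diabetes groups, by roughly the true modest amount, though with an interval that may well include zero.

The antidepressant imbalance makes me pause, since those drugs, or the depression behind them, could affect motivation. But the groups differ by only 15 percentage points. Even if users scored a substantial 0.3–0.5 standard deviations lower, that would shift the contrast by only about 0.05–0.08 standard deviations. To manufacture a difference of 0.3 by itself, antidepressant use would need an effect of about two standard deviations, which is implausible. It could nudge the estimate, but it would not change my reading, and listing it as a covariate in a sensitivity analysis is enough.

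Your matching deals with age, gender, activity and BMI, and individual calibration should largely stop slower clicking from passing as unwillingness. Sixty-four offers should give a usable estimate for each person.

As for precision, about 56 people per group gives a standard error of roughly 0.19 standard deviations. If modest means 0.3–0.4, a single pairwise comparison would reach significance roughly 35–55% of the time, so a nonsignificant result would be weak evidence against an effect. I would preregister diabetes off semaglutide versus BMI-matched controls as the primary contrast, predict lower acceptance in diabetes, and report the effect size with its interval.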